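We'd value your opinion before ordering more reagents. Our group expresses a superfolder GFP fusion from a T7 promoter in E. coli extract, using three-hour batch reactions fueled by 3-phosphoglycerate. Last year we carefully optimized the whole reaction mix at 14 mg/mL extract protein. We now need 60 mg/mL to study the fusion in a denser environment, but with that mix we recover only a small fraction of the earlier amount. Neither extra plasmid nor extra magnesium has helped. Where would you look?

I would reopen the nucleotide optimization. Last year's answer applies to 14 mg/mL, where generous NTPs are inhibitory. More concentrated extract has a higher optimum, and doubling or tripling NTPs often restores much of the missing output.

Verify the final protein concentrations, then take the NTPs out of your mix. Set 1× to 1 mM for both ATP and GTP and 0.67 mM for both CTP and UTP. Compare 1×, 2× and 3× at 14 and 60 mg/mL, holding plasmid and phosphoglycerate constant. Include 1.5×, since intermediate densities may peak early, and explore up to 6× if there is no plateau.

Only then revisit magnesium. Include the extract's contribution, and remember that every 1× supplies around 3.3 mM of nucleotide that binds it. Measure the fusion's fluorescent band on SDS-PAGE without boiling, alongside purified standards, to avoid extract background.

This guidance rests on expression from a bacterial promoter, so confirm the upward shift with T7 on separate days. Aim to approach your former yield, with little expectation of exceeding it.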